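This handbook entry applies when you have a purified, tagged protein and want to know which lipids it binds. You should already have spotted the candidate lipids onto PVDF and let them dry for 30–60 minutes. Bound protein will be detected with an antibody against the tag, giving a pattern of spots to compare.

1. Make fresh 3% BSA in PBS with 0.1% Tween 20, because stale buffer can cause failure.
2. Stir in your protein at 1–5 µg/mL now, so it can compete for lipid from the start.
3. Immerse the dry, unblocked membrane. Blocking beforehand can diminish or abolish signals, possibly by covering the head groups.
4. Rock for 1.5 hours at room temperature before washing and detection. The excess BSA still limits background.
5. Support for this order is limited, so check it by imaging a pre-blocked duplicate alongside, with equal protein incubation time.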